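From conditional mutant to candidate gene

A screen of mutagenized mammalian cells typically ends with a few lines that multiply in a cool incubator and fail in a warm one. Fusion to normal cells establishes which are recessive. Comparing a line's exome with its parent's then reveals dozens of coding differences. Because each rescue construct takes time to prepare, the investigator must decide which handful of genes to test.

Two kinds of mutation produce such lines. One makes a constantly required protein heat-labile. The other eliminates a protein required only at high temperature. Selecting missense variants in essential genes finds the first kind but overlooks the second, since a gene can be expendable at 37 °C and necessary two degrees higher.

Truncating alleles must therefore stay on the list. Retain every new homozygous or hemizygous nonsense, frameshift, canonical splice, missense and in-frame variant, and let the cellular defect do the narrowing. Image DNA, microtubules and actin after roughly 24 hours in each incubator, identify the failing stage, and rank genes acting in or near it. A nonspecific arrest makes this ranking less reliable.

Test the closest matches from both classes, using essentiality to support only heat-labile candidates. Wild-type cDNA should rescue, whereas the mutant form should not. The frequency of heat-dependent requirements is unknown, so establish each case directly: a knockout isolated in the cool should fail when warmed and be rescued by re-expression.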